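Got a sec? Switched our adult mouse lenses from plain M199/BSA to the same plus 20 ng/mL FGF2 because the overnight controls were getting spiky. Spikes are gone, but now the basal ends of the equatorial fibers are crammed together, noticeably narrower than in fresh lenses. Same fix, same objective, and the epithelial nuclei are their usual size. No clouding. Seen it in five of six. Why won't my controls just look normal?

My best bet is too much FGF2. It suppresses basal protrusions, which is why your spikes went away, but at 20 ng/mL it can also pack the tips too tightly. About 1 ng/mL is usually enough to keep intact mouse lenses near normal overnight. Normal nuclei argue against general shrinkage.

1. Test the dose first, since the best level may vary with your batch. Compare 0, 0.5, 1 and 5 ng/mL with your current 20 overnight, pairing fellow eyes where possible and including freshly fixed lenses. Choose the closest match to fresh: smooth hexagonal bases near the fulcrum, with lamellipodia on the slightly older fibers just posterior to them. Those protrusions are normal, so don't aim to remove them.

2. Check for culture stress, which could add to the spikes and crowding. Measure osmolality before and after incubation, aiming for about 290 to 300 mOsm/kg. Use 2 mL per lens, equilibrated at 37°C and 5% CO2, and fill spare wells with water. Narrowing without FGF2 would point here.

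3. Rule out a sampling difference using your existing stacks. Fiber width varies with position, so measure across ten cells at a fixed distance from the fulcrum and depth below the capsule. If the difference disappears, standardize that location.

Recheck your old spiky controls too, since the spikes may have distracted from narrowing that was already there.

If no dose gives normal morphology, drop FGF2 and fix at 4, 8 and 16 hours to find a window before spikes appear. If you need overnight culture, compare treatments with matched cultured controls and keep fresh lenses as your reference.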